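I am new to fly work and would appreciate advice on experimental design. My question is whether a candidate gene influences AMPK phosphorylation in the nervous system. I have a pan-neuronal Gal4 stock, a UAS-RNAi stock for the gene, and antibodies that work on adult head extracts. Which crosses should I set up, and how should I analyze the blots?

The customary design compares knockdown flies with driver-only and undriven flies, but it cannot separate losing the gene from expressing a hairpin. Even a targetless hairpin can increase head phospho-AMPK around two- to threefold. Neither qPCR nor a second hairpin resolves this. Support for the effect is still limited, so build in your own measurement of it.

1. Cross the driver to your RNAi line and to a non-targeting hairpin, such as one against GFP. Match background, vector, hairpin type and insertion site where you can.
2. Include two or three driven hairpins against unrelated genes, plus both customary controls.
3. Grow the flies side by side. Measure phospho-AMPK, total AMPK and a loading control on common gels.
4. Express the normalized non-targeting signal as a multiple of driver-only to estimate the artifact.
5. Express the knockdown as a multiple of non-targeting. This is your main result, and it needs a direct test and a confidence interval.

Suspect a specific effect only if the knockdown clearly exceeds the control hairpins, and verify it with a mutant or tissue-specific CRISPR.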